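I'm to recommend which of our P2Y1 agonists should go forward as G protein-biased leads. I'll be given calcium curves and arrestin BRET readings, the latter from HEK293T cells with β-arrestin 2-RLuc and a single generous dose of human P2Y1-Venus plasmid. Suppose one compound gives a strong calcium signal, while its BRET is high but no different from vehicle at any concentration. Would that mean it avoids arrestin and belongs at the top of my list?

It wouldn't establish bias. Under high P2Y1 expression, even ADP gives no detectable arrestin response, because the receptor has recruited arrestin beforehand. An ordinary agonist could look perfectly biased, and any ranking I calculated would inherit the error. High BRET in the vehicle wells is the clue, which I should confirm against cells with tagged arrestin alone.

Before ranking anything, I need the receptor plasmid tested at the present dose, a tenth and a hundredth, with arrestin plasmid fixed and donor luminescence steady. Each level needs vehicle, 10 µM ADP and 10 µM of the inverse agonist MRS2179, read at 15 minutes. A baseline that MRS2179 lowers, plus an ADP rise that emerges with less receptor, would confirm masking.

Then I'll have the compounds rerun beside ADP at the level with the clearest reproducible rise, without treating that rise as ADP's full effect. If my candidate now recruits arrestin, its apparent silence came from the expression level. If it stays flat while ADP responds, I'll take it forward for a proper bias comparison with ADP as the reference.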